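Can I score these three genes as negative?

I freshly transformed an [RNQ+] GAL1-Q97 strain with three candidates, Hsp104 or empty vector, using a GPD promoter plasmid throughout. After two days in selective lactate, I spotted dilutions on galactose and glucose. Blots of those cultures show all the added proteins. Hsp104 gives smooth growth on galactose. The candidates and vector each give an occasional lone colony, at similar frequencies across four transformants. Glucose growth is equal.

Yes. Sparse colonies need more thought when the suppressor and polyQ are both switched on by galactose. Aggregation can then outrun the suppressor, and an overnight galactose preculture may be needed to reveal uniform rescue.

Your candidates are driven by GPD, which is constitutive. They were being made well before Q97 appeared, as your blots confirm, so that race never took place. Spotting straight from lactate is appropriate, and you have no reason to add an induction step.

Read the plates normally. Use the glucose spots to confirm comparable loading, then compare each candidate with vector at the same dilution and incubation time on galactose. Smooth Hsp104 growth shows that the assay detects rescue. Your candidates match the vector, including in their occasional colonies, which you can reasonably treat as background escapers.

Report that the three genes gave no detectable suppression at these expression levels in this strain, and show both plates with the controls and the blot.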